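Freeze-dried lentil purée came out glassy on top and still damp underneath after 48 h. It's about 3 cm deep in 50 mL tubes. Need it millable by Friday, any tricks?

It has probably melted and collapsed, leaving a skin that traps the water. At 3 cm it's too deep, so thin it out and restart.

- Scrape it out, break up the glassy layer and spread everything about 5 mm deep in dishes.
- Freeze it hard, for at least three hours at −80 °C. Crushing it in liquid nitrogen is even better.
- Cover with perforated foil and load it frozen, with the condenser already cold. Aim for about 0.1 mbar, and check for leaks or an iced condenser if it won't get there.
- Allow 24 to 36 hours. If you have shelf control, start around −20 °C and finish with several hours at 20 °C.

It's ready when the thickest piece snaps and the weight holds steady over another two or three hours of drying. Let it reach room temperature in a desiccator and mill straight away in short bursts, as it picks up moisture quickly.

If the dryer isn't free, a thin layer overnight at 40 °C in a vacuum or fan oven should make it millable. Avoid that if you're measuring resistant starch or digestibility, because time spent damp lets starch retrograde. For those tests, this batch may already have changed, so dry fresh purée in thin layers if you can.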